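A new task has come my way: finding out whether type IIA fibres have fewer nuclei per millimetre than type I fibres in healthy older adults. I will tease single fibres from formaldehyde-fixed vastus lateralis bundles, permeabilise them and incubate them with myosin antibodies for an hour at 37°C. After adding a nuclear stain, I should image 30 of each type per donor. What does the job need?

I need to count nuclei through the full depth of each fibre, so I'll take confocal stacks along a measured length. Warmth is a concern for skinned IIA fibres when they are contracting, which is where secured ends, a cool first activation and tiny length changes belong. Mine are fixed throughout and cannot contract, and I am measuring no force, so the hour at 37°C is an ordinary staining step. I'll stain as planned, divide each count by segment length and compare the two types within donors.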